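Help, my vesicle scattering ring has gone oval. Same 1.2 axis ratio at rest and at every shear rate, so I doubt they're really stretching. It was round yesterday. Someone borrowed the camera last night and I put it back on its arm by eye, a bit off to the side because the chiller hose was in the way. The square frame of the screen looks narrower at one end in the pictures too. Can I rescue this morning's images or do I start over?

You can very likely rescue them. The tapered frame shows that the camera is viewing the screen obliquely, which also squashes the ring, and that frame gives you the calibration to undo it.

Before touching the camera, tape graph paper flat on the screen and photograph it with the same zoom and focus. Use the grid, or the frame's four corners, to calculate a projective transform back to a square. In OpenCV, getPerspectiveTransform and warpPerspective do this. Simply stretching one axis by 1.2 would leave the taper.

Subtract your dark frames, then apply that one transform to copies of all this morning's images, including backgrounds. Find the beam centre again and set the q scale from the grid spacing and sample-to-screen distance.

The resting ring is your independent check: it should come out round, at yesterday's q if the sample is unchanged. If the frame is square but the ring is still oval, see whether the screen got knocked out of perpendicular to the beam. Ovality that appears only under shear is probably real.

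Ring positions and shapes should recover well, but oblique viewing can make one side brighter, so check that the resting ring is evenly lit before quoting azimuthal intensities. I'd only repeat runs that are blurred or where the camera moved. Afterwards, reroute the hose, realign the camera and mark the arm.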